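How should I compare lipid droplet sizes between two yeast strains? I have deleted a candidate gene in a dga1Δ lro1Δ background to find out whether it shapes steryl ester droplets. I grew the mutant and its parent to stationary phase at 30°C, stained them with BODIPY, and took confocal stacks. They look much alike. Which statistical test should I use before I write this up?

A report of "no effect" from these images could dismiss a gene that matters. Yeast that store only steryl esters make so few droplets at 30°C, and such small ones, that even losing seipin, a central assembly factor, looks mild. No statistical test will fix that.

Regrow the strains at **37°C for 24 hours**, which raises steryl ester content and droplet number and makes the seipin defect pronounced. Inoculate inositol-free synthetic medium containing 2% glucose at OD600 0.1 and shake at 200 rpm. Run the parent, your mutant and sei1Δ in the same background, in biological triplicate, with a 30°C set alongside. Check that all reach stationary phase and remain viable.

For each genotype, count droplets in at least 100 cells, including empty ones, and measure about 1,500 diameters. Compare entire distributions, since tiny and supersized droplets can cancel in an average.

Believe a negative only if warming gives the parent more droplets and sei1Δ is plainly abnormal. The added sensitivity is established for seipin complex mutants, so your gene may respond differently.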